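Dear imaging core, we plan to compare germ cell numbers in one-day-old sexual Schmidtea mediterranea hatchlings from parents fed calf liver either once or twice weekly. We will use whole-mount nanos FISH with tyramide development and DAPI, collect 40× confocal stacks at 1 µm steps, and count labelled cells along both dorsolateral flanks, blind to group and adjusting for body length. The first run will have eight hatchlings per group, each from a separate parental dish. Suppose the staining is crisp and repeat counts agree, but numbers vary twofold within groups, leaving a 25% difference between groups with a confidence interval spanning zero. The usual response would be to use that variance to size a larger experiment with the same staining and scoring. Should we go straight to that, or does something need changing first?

The thing to settle is whether your twofold spread comes from the animals or from a measurement problem that more animals would simply reproduce. Patchy probe penetration or weak signal would be my first concern, but hatchlings are small and your staining is crisp. Tyramide can blur neighbouring cells together, and agreeing counts wouldn't by themselves exclude that. However, you have DAPI, and 1 µm steps sample each nucleus several times, so I see no reason to suspect serious undercounting.

Next I wonder about the stage. The germline is still small in one-day-old animals, and differences in developmental progress could affect the count. But nanos marks early germ cells, the dorsolateral flanks are where the presumptive testes arise, and you are getting countable cells there. Age is matched and you adjust for length, so the remaining variation is reasonably treated as part of the biology. Feeding could itself affect hatchling size, which means your comparison concerns germ cells for a given length, as you appear to intend.

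Shared parents or capsules could make the variance misleadingly small, but each hatchling comes from a separate dish, which is also the unit you feed. Blinding takes care of scorer expectations.

Is the inconclusive result surprising, then? Assuming roughly normal scatter, a twofold range among eight animals suggests a standard deviation near 25% of the mean. With eight per group, that gives a 95% interval of about 27 percentage points either side of the difference. A real 25% effect could easily span zero, as could no effect, so nothing here needs a technical fault to explain it.

I'm fairly confident you should go straight to the larger experiment with the same staining, scoring and one hatchling per dish. Size it from your length-adjusted variance and the smallest difference you would care about, since the observed 25% is imprecise. On the rough scatter above, 80% power for a 20% difference would take about 26 dishes per group.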